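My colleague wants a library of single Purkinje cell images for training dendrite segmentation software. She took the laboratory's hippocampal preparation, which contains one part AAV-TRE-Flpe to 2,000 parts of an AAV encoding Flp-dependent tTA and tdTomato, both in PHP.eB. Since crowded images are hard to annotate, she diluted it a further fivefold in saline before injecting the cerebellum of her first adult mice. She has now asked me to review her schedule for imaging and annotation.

The schedule assumes there will be cells to annotate, and two choices make that unlikely. First, the Flpe driver is far too scarce. Labelling begins when leaky Flpe recombines the tTA amplifier, and readiness to switch on differs between cell types. Purkinje cells need about one driver genome per 30 amplifier genomes, nearly seventy times her proportion. Second, the saline reduces genomes per cell, and activation falls nonlinearly as they decline.

She should remake the injection with undiluted amplifier occupying 60% of the volume. With matched titres, 6 µl of amplifier, 2 µl of driver diluted 1:10 and 2 µl of a half-strength constitutive green marker give 1:30. Because this starting point is only lightly tested, she should also try 1:10 and 1:100 in replicate by adjusting the driver alone.

Three weeks after 250 nl injections, she should score tdTomato among marker-positive Purkinje cells and choose the mixture giving separate trees slightly off centre. A good section may contain only one or two, so her library will need plenty of sections.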